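A mouse geneticist would naturally assume that a brain region with near-normal receptor RNA staining and normal behaviour had escaped a gene deletion. Yet many of its neurons can lack receptor currents. Stained cells probably mask their negative neighbours, and those remaining may suffice for the tasks. A collective result can look complete when many individuals contribute nothing.

**Exercise**

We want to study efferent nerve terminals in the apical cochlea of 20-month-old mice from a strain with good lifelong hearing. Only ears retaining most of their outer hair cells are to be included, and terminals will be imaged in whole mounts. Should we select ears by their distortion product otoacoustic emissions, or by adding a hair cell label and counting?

**Solution**

Emissions stand where the regional stain and behaviour stood, as a summary of many cells. The surviving hair cells may be enough to maintain them, though this is unproven. Selection by emissions could admit badly depleted ears, and terminals lost along with their targets would be blamed on ageing of the nerve.

Choose counting. Old mice of this kind can produce almost youthful emissions from ears lacking half or more of the outer hair cells at the corresponding place, with apical regions especially at risk. Add myosin VI labelling and phalloidin, and count per 100 micrometres wherever terminals are imaged. Compare with young mice of the same strain at the same distance from the apex, and set the inclusion cutoff beforehand.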